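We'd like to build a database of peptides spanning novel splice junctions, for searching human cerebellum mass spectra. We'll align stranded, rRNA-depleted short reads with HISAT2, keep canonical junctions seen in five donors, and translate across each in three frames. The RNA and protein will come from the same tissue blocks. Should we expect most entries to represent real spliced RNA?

A mismatch between RNA and protein donors would be the obvious concern, but shared blocks dispose of that.

Your entries, though, rest on joins inferred by a scoring program. Where a sequence has a close relative just downstream, hopping from one to the other can cost fewer points than admitting a mismatch, and the hop gets recorded as a discovery.

Your libraries will be full of unspliced reads from intronic repeats, and HISAT2 will turn some into introns. You would then translate splicing events that never happened, enlarging the search and inviting false identifications. In brain, depletion yields five to eight times the suspect share of spliced alignments that poly(A) selection does. That doesn't tell us the false share of your entries, so I can't promise that most are real.

Canonical motifs and five donors won't protect you, because these artifacts can satisfy both. Run EASTR on each sample before extracting junctions. It looks for similarity between 100-base windows at the two splice sites, then counts genomic copies of the matching sequence. Discard flagged junctions, screen any annotated ones that you add, and translate only what is left.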